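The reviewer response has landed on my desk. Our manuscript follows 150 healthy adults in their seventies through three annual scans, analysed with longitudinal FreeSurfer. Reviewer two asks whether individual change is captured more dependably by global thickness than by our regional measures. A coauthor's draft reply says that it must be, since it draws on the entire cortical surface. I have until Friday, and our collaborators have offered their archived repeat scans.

That draft counts only the noise lost through averaging. A comparable fraction of true slope variance disappears too, so I expect global thickness to be middling or modestly better.

To answer properly, I'll request series with at least four scans covering more than four years and calculate S, the variance of adjusted yearly percentage slopes. Separate-day rescans will give E, half the variance of paired percentage differences. For our schedule, each measure's reliability is S/(S + E/2). One archive's ranking could easily mislead me, so I'll claim an advantage only if it survives changing the sources of both numbers.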